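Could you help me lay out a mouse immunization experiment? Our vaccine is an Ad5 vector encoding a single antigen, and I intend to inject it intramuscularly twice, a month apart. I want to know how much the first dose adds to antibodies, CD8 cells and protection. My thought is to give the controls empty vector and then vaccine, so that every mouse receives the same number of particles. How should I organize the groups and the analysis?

Make your main controls mice that receive buffer and then vaccine. Matching particle numbers sounds fair, but even one Ad5 exposure usually blunts a mouse's antibody and CD8 responses to the next Ad5-encoded antigen, and protection can suffer too. Your proposed control would probably flatter the first dose.

Randomize the mice to four schedules: vaccine twice (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D). Assay antibodies and CD8 cells two weeks after the second injection and again at the endpoint. Judge protection against D.

Your answer is A−B. It has two components: C−B is what vector exposure does, and A−C is what the antigen in the first dose contributes. Your draft would measure only the latter.

Labs get differing results here, including occasional increases in antibodies, so work out C−B yourself for each of the three outcomes, using confidence intervals and two-sided tests. Wherever C falls below B, the empty-vector comparison inflates the benefit. Write A−B into the protocol as the primary contrast before you order animals.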